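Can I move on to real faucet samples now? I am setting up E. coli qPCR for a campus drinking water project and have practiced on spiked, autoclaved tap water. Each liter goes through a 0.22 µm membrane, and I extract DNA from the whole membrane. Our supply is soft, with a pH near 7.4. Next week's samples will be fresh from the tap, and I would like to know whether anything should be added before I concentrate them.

Filter the fresh samples just as you did the practice ones, without adding anything to improve capture. A membrane with 0.22 µm pores holds back E. coli by size, so soft water is no obstacle.

The switch from autoclaved to fresh tap water matters when cells are collected by lanthanum flocculation. That technique relies on a precipitate carrying bacteria to the bottom, and in fresh tap water it can fail to enrich them at all. Low alkalinity is the suspected reason, and adding 20 mM sodium bicarbonate before the 0.2 mM lanthanum chloride greatly improves capture. Your workflow has no precipitation step, so bicarbonate would have nothing to fix.

Record the volume filtered, extract the membrane, and include your normal filter blank and inhibition control. Calculate copies per liter as copies per reaction × (eluate volume / template volume) / liters filtered. To allow for extraction losses, process a spiked sample alongside the others and compare it with the same spike extracted directly. With those routine controls, you are ready to start.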